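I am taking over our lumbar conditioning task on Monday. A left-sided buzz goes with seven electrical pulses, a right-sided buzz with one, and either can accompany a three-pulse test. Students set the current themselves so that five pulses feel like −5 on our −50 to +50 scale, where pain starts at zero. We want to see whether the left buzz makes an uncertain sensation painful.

On paper these tests should seldom hurt, but I should be ready for about three in four to do so. Self-chosen currents tend to feel worse once delivered unpredictably among painful shocks, enough to swallow both margins. Having students readjust will not remove that.

I will pilot the complete task and count test ratings above zero, aiming for half across both buzzes. If there are too many, I will try two pulses or a −10 target. Both are untested, so I will repilot and verify that seven pulses remain painful.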